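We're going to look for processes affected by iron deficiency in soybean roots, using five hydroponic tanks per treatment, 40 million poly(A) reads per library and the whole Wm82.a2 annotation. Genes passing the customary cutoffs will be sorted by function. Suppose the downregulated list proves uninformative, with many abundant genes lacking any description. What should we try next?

Deeper sequencing is the common suggestion, but 40 million reads is ample for abundant genes. I would first ask whether nameless items that move together are separate items at all. Automated catalogues can enter one repeated element many times, and any change in its signal then resembles a coordinated program.

Wm82.a2 does this with dozens of ribosomal DNA segments, annotated as genes. Less residual rRNA in the deficient libraries, possibly an extraction effect, would lower them all, and you could spend months pursuing them as new iron-responsive genes.

Don't rely on tighter thresholds, since this block can pass significance, fold-change, abundance and splice-variant filters and occupy as much as a third of one direction. Instead, search all model sequences against nuclear and organellar rRNAs, flagging roughly 90% identity over 100 bases. Record how many hits in each direction are flagged, then repeat the normalization, testing and functional sorting without them. Before following up any remaining unknown, check whether it tracks the libraries' rRNA fraction within a treatment, which would suggest a missed rDNA model or a preparation effect.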